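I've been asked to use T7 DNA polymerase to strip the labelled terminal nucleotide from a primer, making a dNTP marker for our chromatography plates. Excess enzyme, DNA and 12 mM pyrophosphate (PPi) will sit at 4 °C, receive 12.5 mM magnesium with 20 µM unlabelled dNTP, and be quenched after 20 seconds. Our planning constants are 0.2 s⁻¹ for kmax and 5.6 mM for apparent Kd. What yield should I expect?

I'm tempted to predict a brief, multistep reaction from equilibrium tables. But tables don't say how soon equilibrium arrives, or whether the step that they affect is the one setting the pace. Either omission can make a workable reaction look hopeless.

In this tube, the tables would cap dissolved PPi near 5 mM and leave little free magnesium for the catalytic site. Scaling for metal occupancy alone can put the rate threefold too low, or worse. I'd forecast a yield of about 60% at best, and probably use more radioactive primer than necessary.

Because PPi first meets magnesium at time zero, I have about 30 seconds before precipitation. And under these conditions, this enzyme's rates follow one hyperbola right up to 12 mM PPi. The likely reason is that chemistry is so much faster than nucleotide release that moderate slowing goes unnoticed.

So I'll use the full concentration with no occupancy factor: 0.2 × 12/(5.6 + 12) gives about 0.14 s⁻¹, a half-life of five seconds. I expect roughly 90% of the reactive primers to give up their label. I'll time the clouding in a blank of our buffer, add the magnesium last, and keep the quench at 20 seconds.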